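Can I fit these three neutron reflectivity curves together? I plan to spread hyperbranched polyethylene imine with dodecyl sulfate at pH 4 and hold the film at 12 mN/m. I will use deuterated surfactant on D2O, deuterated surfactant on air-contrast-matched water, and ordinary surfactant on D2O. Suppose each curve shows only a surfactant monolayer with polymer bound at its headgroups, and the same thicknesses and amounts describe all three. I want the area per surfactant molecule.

Most people would fit one structure to all three curves, and here that is right.

That approach runs into trouble when material lies beneath the monolayer. In spread films of this mixture compressed to 40 mN/m, deuterated surfactant on D2O resolves nothing there, while the other two combinations jointly fit roughly 40% coverage of polymer-wrapped surfactant patches. For reasons still unsettled, one curve does not support the patches that a common fit would give it.

In the case you describe, no curve shows anything below the monolayer and its bound polymer, and one structure accounts for them all. There is no patch coverage to disagree about.

Share the thicknesses and amounts across the curves, changing the scattering length densities to suit each isotopic composition. Keep surfactant chains and headgroups equal in molar amount. The area per molecule is the volume of one chain divided by the product of the chain layer's thickness and its chain volume fraction. Run the joint fit and report that area.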